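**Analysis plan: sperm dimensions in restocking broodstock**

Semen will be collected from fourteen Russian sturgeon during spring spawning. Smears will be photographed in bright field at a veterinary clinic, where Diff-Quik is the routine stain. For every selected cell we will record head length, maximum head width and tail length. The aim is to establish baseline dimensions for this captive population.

The decisive detail is that one sturgeon cell must supply both an undistorted head and a visible tail tip. Diff-Quik enlarges these heads in spite of fixation, while exposures short enough to prevent this leave tails almost invisible. Eosin alone is no remedy. Uniform processing would simply build the enlargement into our baseline.

We will therefore supply the clinic with Spermac. Slides will be fixed for 5 minutes in the kit's fixative, air-dried for 15 minutes at 37 °C, and immersed for 1 minute in each of A, B and C, each followed by a tap-water wash. Dried slides will be imaged at 1000×.

About 30 cells per male will be measured, assigning the acrosome to the head and the midpiece to the tail. Cells bearing an acrosomal filament will be logged separately.

Because validation is limited, several slides will be reviewed first. We expect heads roughly 8 µm by 1.5 µm and tails slightly over 50 µm. Much wider heads will suggest swelling, and much shorter tails will suggest unstained tips.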